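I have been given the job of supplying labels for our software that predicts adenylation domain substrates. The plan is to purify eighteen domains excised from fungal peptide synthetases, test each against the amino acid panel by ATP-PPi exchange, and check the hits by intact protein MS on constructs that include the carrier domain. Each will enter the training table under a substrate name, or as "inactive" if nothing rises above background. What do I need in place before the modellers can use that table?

The entry that worries me is "inactive". A functional excised domain can give no exchange signal, as the second adenylation domain of Aspergillus nidulans SidC does in vitro. If I label from exchange alone, I risk teaching the model that a working binding pocket accepts nothing.

Exchange labels ATP only through the reverse reaction. Hydroxylamine trapping needs just the forward one, turning the adenylate into a hydroxamate that colours with iron. So every silent domain gets a second pass through the panel.

For each substrate, I will mix 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate with 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, all at pH 8.0. After 16 h at 30 °C, I will add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, centrifuge at 17,000g for 5 min, and read 200 µL at 540 nm against blanks.

Anything still blank gets repeated beside a known active domain and its substrate. Only when that control alone responds will I revisit the construct and panel.

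The MS check could also cost me a correct label. Given excess substrate, that same glycine-activating SidC module attaches several residues within minutes, hiding the single-residue shift. Its homologues are untested, so I will neither assume nor exclude this in my set. I will incubate 100 µM holo protein with two equivalents each of amino acid and ATP for 10 min at 25 °C in magnesium-containing buffer, and look for a gain of the amino acid mass minus water. I will also run 1 mM amino acid with 5 mM ATP, because limiting substrate understates chain building.

I will order the trapping reagents now, budget two MS samples per hit, and hold every silent domain out of the training table until it has been rescreened.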